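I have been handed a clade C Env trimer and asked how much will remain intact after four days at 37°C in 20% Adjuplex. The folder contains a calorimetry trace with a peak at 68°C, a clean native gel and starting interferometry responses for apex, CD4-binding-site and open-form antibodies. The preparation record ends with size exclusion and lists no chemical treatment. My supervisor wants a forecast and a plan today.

My first instinct is to guess 40% for the apex and more for the receptor site. But that just discounts buffer stability, and this is unfixed protein in carbomer-lecithin. That adjuvant can erase both signals inside three days. I might expect half to last a week in saponin, but here my forecast is no detectable binding on day four. It rests on few trimers, so I will check it.

I need early points: 0, 2, 6, 12, 24, 48 and 72 hours, then the requested endpoint, with late samples barely diluted. I will express apex and receptor-site responses against their own untreated starting values, staying in the linear range. A silent open-form antibody will prove nothing, so every point gets a native gel.

As a fallback, I will fix 0.5 mg/mL protein with 5 mM glutaraldehyde for five minutes at room temperature and quench with 50 mM glycine, pH 7.5. After affinity removal of open forms, size exclusion and an apex-binding check, I will run it beside the unfixed material.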